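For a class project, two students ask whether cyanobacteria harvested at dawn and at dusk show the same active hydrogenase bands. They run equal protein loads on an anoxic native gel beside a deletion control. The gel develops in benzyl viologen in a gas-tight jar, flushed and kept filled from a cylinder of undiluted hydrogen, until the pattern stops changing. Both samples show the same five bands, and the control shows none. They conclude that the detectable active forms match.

The cylinder holds undiluted hydrogen, which settles the first two questions below.

1. When can the staining gas make a band count misleading? It can do so when an anaerobic chamber supplies only a few percent H2, because even a major complex may then remain colourless.

2. Could that shortage have affected this gel? No, because the jar stayed under pure hydrogen, providing about 0.8 mM in solution throughout development.

3. What should the students do next? They should report their result as planned. Loads were equal, staining was complete and the control was blank, so both harvests show the same five detectable active forms.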